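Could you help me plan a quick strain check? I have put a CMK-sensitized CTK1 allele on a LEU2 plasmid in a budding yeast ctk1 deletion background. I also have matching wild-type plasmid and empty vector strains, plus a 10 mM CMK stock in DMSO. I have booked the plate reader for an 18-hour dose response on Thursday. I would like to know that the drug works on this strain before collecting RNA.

Make agar your deciding test. After one dose in liquid, kinase activity can begin returning within about a generation, so an 18-hour curve may mostly describe recovered cells. On plates, the effect can last for days.

1. Add your stock at 1:1,000 to cooled agar lacking leucine, giving 10 µM CMK. Pour 0.1% DMSO controls too.
2. Bring all three strains to equal density and spot threefold dilutions far enough to resolve colonies.
3. Incubate one set at 30°C for two to three days and another for longer at 16°C, where losing Ctk1 matters more.
4. Compare each strain with itself on DMSO. Ctk1 is nonessential, so look for smaller colonies that resemble the empty vector strain, with wild type unchanged.
5. Before collecting RNA, give a log-phase culture 20 µM CMK and blot a substrate at zero and 15 minutes. For longer treatments, try redosing every 20–30 minutes, including the wild type.

Not every lab sees the same behavior, so extend the blots through 90 minutes to verify your schedule.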